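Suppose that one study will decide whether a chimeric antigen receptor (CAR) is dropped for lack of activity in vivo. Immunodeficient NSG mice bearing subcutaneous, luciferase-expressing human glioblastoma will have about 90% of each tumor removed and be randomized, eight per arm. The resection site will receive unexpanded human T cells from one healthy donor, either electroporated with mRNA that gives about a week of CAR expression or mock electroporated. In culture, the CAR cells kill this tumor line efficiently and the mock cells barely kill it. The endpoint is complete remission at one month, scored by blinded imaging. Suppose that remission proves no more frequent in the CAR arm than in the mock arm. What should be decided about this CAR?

Equal remission rates could mean that neither arm did well or that both did, and those have different implications. If both did poorly, I might blame the single week of expression. But the cells are placed directly against a small residual tumor, and transient expression is part of the product, so that seems a fair test. Imaging error also worries me little, since randomization and blinding should keep it from favoring either arm.

Could both arms do well? The mock cells barely kill in culture, but a short assay mostly measures immediate cytotoxicity. These T cells retain their native receptors, and roughly one to ten percent of a donor's repertoire can recognize mismatched HLA. NSG mice cannot reject them, and unexpanded cells have ample capacity to proliferate, helped by reactivity to mouse antigens. Over several weeks, an initially rare population could become large enough to clear the remaining tenth of a tumor. The CAR is gone after week one, leaving three weeks in which both arms carry essentially the same alloreactive cells. Rapid CAR killing and slower mock rejection would then receive the same score at one month. With one donor and no arm without T cells, I could not separate that from remission caused by surgery.

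The numbers add to the difficulty. With eight mice per arm, even four remissions against none gives a two-sided Fisher probability of about 0.08. Any background remission leaves still less room to show a benefit. I cannot tell whether this donor would reject this tumor, but I am quite sure the endpoint could conceal an active CAR.

The CAR should not be dropped on that result alone, particularly if remission is common in both arms. Before letting this study decide, I would add a resection-only arm and make serial bioluminescence over the first two weeks the main measure of activity. Dropping it becomes reasonable if tumor persists in the controls and the CAR produces no early reduction relative to mock cells.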